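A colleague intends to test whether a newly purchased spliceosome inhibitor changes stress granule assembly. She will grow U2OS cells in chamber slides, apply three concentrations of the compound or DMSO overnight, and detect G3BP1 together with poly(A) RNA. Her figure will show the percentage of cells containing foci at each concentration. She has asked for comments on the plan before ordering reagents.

Most people would begin just as she does, by comparing drug with solvent and counting foci. Either outcome could mislead her. Empty cytoplasm may hide strong suppression: in U2OS cells, isoginkgetin or a day of pladienolide B nearly eliminates the granule response to arsenite. Foci may be something else: madrasin induces puncta containing G3BP1, TIA1 and poly(A) RNA that are not canonical stress granules. Her compound needs checking for both behaviors.

The most valuable change is to duplicate every condition, DMSO included, and give one set 0.25 mM arsenite for the last 30 minutes. Most cells given only arsenite should form granules. If they do not, she should adjust that dose before going further.

She should then sample several pretreatment times and record granule area alongside the percentage of positive cells. Six hours of pladienolide B leaves smaller granules, an effect that a yes-or-no score can miss.

If the compound produces puncta by itself, she should co-stain for eIF3b, eIF4B and RPS6. In separate chambers she should test cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM), with canonical granules as controls. Madrasin puncta contain none of these three markers and persist under both drugs. The name she gives her puncta should rest on the combined evidence.

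If arsenite granules are consistently fewer or smaller, she should confirm with SF3B1 siRNA (72 hours) or another inhibitor, excluding madrasin, and with a different stressor such as thapsigargin (1 μM, 1 hour). Agreement would not establish that her compound acts through splicing. Suppression by such inhibitors probably comes from a lack of cytoplasmic mRNA, though effects on translation or condensation remain possible for isoginkgetin.

If there are no drug-induced puncta and arsenite granules are unchanged, she can report no detectable effect at that dose and time. I recommend proceeding once the arsenite arms are added.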